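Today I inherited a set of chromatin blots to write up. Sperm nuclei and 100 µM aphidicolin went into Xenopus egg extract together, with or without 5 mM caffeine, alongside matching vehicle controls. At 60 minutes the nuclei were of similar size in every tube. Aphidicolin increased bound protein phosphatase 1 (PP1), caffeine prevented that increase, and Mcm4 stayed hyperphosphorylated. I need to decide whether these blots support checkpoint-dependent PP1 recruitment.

The drug here is aphidicolin, which inhibits replicative polymerases and does not trap topoisomerase II. Addition with the sperm would worry me if it were etoposide, which locks that enzyme onto decondensing chromatin, keeps nuclei small and lowers bound Cdc7 independently of the checkpoint. That shortage probably lets checkpoint-driven dephosphorylation strip Mcm4, and it is why etoposide should wait about 30 minutes. Nothing in these tubes acts that way, and the nuclear sizes agree, so I can use the experiment as it stands.

I will normalise PP1 to a chromatin loading control and compare each aphidicolin lane with its matching vehicle lane. For Mcm4, I will draw equal upper and lower boxes over the band and take 100 × upper signal / total signal. Its persistent shift makes sense, because Cdc7 normally works faster than the recruited phosphatase.

I will write that aphidicolin recruits PP1 in a caffeine-sensitive manner, supporting checkpoint dependence. Since findings elsewhere are not uniform, I will check that our replicate blots agree and limit the claim to our conditions.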